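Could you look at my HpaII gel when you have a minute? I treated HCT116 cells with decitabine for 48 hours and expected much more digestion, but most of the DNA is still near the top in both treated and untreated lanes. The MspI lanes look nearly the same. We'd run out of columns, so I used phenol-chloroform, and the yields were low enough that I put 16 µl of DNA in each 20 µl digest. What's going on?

Going by your description, something in the DNA prep is probably inhibiting both enzymes. MspI cuts regardless of CpG methylation, so it should give a clear downward smear in both samples. Until it does, you can't judge the decitabine effect. With DNA making up 80% of the reaction, residual phenol, ethanol, salt or EDTA is barely diluted.

Extract once with chloroform, then precipitate with 0.1 volume of 3 M sodium acetate, 2.5 volumes of ethanol and 20 µg of glycogen to protect your yield. Wash twice with 70% ethanol, air dry briefly and dissolve thoroughly in 10 mM Tris, pH 8, since undissolved genomic DNA also resists cutting. Magnetic bead cleanup is a good alternative. Quantify by fluorescence, because phenol and RNA inflate absorbance readings. Then digest 300 to 500 ng in 50 µl with 10 to 20 units for four hours to overnight, keeping the DNA to 10 µl or less.

To confirm the cause first, digest 200 ng of plasmid with MspI for an hour, with and without your prep at about the same proportion as before. If only the clean plasmid cuts, you have an inhibitor. If neither cuts, replace the buffer and enzyme. If both cut, suspect poorly dissolved genomic DNA or too short a digest.

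Run the repeat on a 0.8 to 1% gel with equal amounts of undigested, HpaII and MspI samples. Untreated HCT116 DNA should stay mostly high with HpaII, while demethylation should shift it partway toward the MspI smear.

If MspI works but HpaII still shows no difference, look at the treatment. Decitabine is unstable in medium and needs DNA replication, so try 0.5 to 1 µM, replaced daily for 72 hours, on subconfluent cells. A western for DNMT1 loss will show whether the drug is working, and LINE-1 bisulfite pyrosequencing can detect changes too small for this gel.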